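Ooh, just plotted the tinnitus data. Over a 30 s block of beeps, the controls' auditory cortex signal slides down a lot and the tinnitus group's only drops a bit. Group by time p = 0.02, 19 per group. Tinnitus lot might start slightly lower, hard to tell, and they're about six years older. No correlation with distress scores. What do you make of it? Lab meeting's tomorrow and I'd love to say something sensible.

It's promising and fits reduced habituation in tinnitus, but I'd call it preliminary. Before tomorrow, I'd check these in order:

1. Does the starting level explain it? Plot both time courses with confidence bands, plus individual early and late values (say 4 to 6 s and 24 to 30 s). Starting lower and converging could just mean less room to fall.
2. Does the undershoot differ? Each beep's undershoot subtracts from later responses, so a group with a shallower one can start level and end higher with identical habituation. If your rests allow, compare the signal 6 to 10 s after the block ends. Reduced habituation is more credible if the late gap survives adjusting for this and the early response, though adjustment can also remove real effects.
3. Does it survive adjustment for hearing and age? Hearing loss is common in tinnitus and changes how loud the beeps are, while age alters the BOLD response. Add age by time and, if you have audiograms, threshold by time. Watch the effect size more than the p value.
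4. Is one person driving it? Rerun leaving out each participant, and compare head motion.

The null distress correlation says little, since with 19 people you need r of about 0.46 to reach significance.

You could say, "The auditory BOLD response declines less in the tinnitus group, p = 0.02. That's consistent with reduced habituation, but we still need to rule out starting level, undershoot, hearing and age." Then propose measuring responses to isolated beeps, to see whether their shape alone predicts the flatter block response.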